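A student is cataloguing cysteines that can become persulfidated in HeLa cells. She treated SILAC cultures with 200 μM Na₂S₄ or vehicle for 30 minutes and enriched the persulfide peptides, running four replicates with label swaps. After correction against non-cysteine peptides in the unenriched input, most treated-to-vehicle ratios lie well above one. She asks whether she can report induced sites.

Each ratio arises as (baseline + added persulfide)/baseline, so it exceeds one when treatment adds persulfide. Sulfide cannot directly modify reduced thiols, and brief NaSH or Na₂S pulses may add nothing measurable. Labs differ, with total signal rising in some cells over 1 to 24 hours, so pilot those salts beside polysulfide in your own system.

Her Na₂S₄ is itself a polysulfide and reacts directly, so the ordinary reading holds. She should report cysteine peptides quantified in at least three replicates that rise at least 1.3-fold, with p ≤ 0.05 in a one-sample t-test of log ratios.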